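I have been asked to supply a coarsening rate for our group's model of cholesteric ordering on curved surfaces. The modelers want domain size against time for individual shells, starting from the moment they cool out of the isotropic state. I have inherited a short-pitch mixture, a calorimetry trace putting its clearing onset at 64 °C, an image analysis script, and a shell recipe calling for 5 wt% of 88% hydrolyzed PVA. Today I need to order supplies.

The domains I will measure form when helices grow in random directions as the isotropic wall cools. They rearrange very slowly, so each curve needs one shell to last long after the transition.

That makes the PVA my main decision. The inherited grade could pass a heating check and still lose its shells seconds after my clock starts. Any rate would then describe a few unrepresentative survivors, or collapsed droplets. Higher molar mass would not fix that, but higher hydrolysis should.

I will order 99+% hydrolyzed PVA, 85–124 kg/mol, dissolve it at 90–95 °C, and use 5 wt% on both sides of the wall. A 98% grade should also hold, but 99+% stays tangential up to clearing, which gives the modelers a simpler boundary condition.

Since the evidence is only qualitative and my mixture may differ, I will try a small sample first. I will count shells, approach 64 °C at 0.3 K/min, begin filming, cool, and recount. Only intact shells go into the fit, and I will report any losses alongside it.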